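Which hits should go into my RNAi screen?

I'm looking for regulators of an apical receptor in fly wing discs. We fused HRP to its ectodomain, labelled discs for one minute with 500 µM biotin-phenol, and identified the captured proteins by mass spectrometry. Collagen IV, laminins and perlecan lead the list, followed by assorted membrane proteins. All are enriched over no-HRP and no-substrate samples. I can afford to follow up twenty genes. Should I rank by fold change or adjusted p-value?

Neither ranking is safe yet. Your leading hits are basement membrane components, from the opposite side of the epithelium to your receptor. Your conditions can deposit most of the biotin there, apparently because radicals use up nearby targets and keep diffusing. This depends on both HRP and substrate, so distant proteins can show excellent enrichment over your controls.

Do the following before ordering flies.

1. Locate the label. Stain receptor and biotin in discs treated as before, image their entire thickness, and measure how far apart the peaks are. Your apical receptor suits this test, whereas a basal bait would appear fine regardless.

2. Cut the substrate, which is the main remedy. Compare 500, 50, 40, 20 and 10 µM, always incubating for 30 minutes and reacting for one minute with 1 mM peroxide. Even 50 µM may be too much. Alternatively, shorten the reaction to 15 seconds.

3. Score individual cells using R = (biotin intensity in the receptor's domain − background) / (biotin intensity in the matrix − background). Pick conditions where R is high, the peaks line up and signal is consistently visible. R may improve by an order of magnitude.

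4. Confirm that matrix is collecting the label. Give labelled, fixed discs 30 minutes in 0.05% collagenase. The remote signal should disappear, and turning up the laser may uncover faint apical labelling.

5. Retitrate if you move to bulk-isolated discs or to a bait in another compartment. Bulkier preparations may need more substrate, while secretory compartments may need as little as 5 µM.

6. Image the final preparation, repeat the proteomics with your controls, and choose your twenty genes from that list.

The suggested amounts come from modest imaging evidence in follicle cells, and a gain in specificity has not been confirmed by mass spectrometry. Check that your favourite candidates really localise near the receptor before investing in them.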